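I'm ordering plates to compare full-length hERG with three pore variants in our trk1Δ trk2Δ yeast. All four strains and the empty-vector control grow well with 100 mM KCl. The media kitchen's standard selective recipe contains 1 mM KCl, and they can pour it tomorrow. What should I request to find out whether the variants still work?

Request a KCl series. At 1 mM, expect working and dead hERG alike to fail, because this channel lowers yeast's potassium requirement only modestly. Test washed cells carrying unmutated hERG or empty vector at 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM in your assay medium. Compare variants just below where vector starts growing, at the concentration that best separates those controls. Expect 5–10 mM, and use 7.5 mM if you must choose beforehand. Rescue varies among labs, so confirm it before scoring anything.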